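Around the molt, a shore crab's hormone-storing pericardial organs become nearly transparent and tear easily. One hormone is concentrated in small regions that dissection can leave behind. Its measured amount can therefore collapse while that of a peptide spread throughout the organ hardly moves.

Preparing the protein vimentin for electron microscopy also appears to be selective. Single filaments show up well, but the thick bundles formed with zinc are largely missing, probably because they adhere badly or are blotted away. In each case, handling helps decide the composition of the specimen.

**Exercise**

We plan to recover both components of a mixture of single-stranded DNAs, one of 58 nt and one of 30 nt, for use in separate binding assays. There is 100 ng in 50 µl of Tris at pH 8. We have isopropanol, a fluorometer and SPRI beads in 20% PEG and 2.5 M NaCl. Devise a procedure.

**Solution**

Collecting by attachment creates a kept fraction and a leftover one, and unlike components seldom divide evenly between them. The 58-mer resembles the well-retained filaments, while the 30-mer, like the crab's hormone, is liable to be left behind. A good yield of the first could hide near-total loss of the second. Here, however, the selectivity can be tuned and the leftovers saved.

At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nt but fully 53% for 30 nt, so an intermediate concentration separates them. Add 101 µl of beads and 119 µl of isopropanol to reach 44%, capturing about 90% of the long strand and 5% of the short.

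Transfer the supernatant and add another 133 µl of beads and 222 µl of isopropanol, reaching 54.5%. Expect roughly 60% of the 30-mer, with some 58-mer carried over. Check both eluates by fluorometry and electrophoresis.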